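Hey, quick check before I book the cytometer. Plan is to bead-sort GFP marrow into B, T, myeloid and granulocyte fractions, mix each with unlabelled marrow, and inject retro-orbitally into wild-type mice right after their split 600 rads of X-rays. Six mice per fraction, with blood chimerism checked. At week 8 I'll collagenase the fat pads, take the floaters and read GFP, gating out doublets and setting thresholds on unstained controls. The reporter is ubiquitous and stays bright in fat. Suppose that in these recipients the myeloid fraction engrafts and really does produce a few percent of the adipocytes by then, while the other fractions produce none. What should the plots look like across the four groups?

The main thing that could blur your groups is green leukocytes stuck to host adipocytes, since a small passenger on a huge cell can survive doublet gating. To make the other groups look positive, though, those fractions would need to supply plenty of green cells in fat at week 8. The main passengers are macrophages, which in your B, T and granulocyte groups should come from the unlabelled marrow or the host. Mature granulocytes will be long gone, and surviving lymphocytes should contribute little. Stem cells carried through the bead sort could change that, but would show up as multilineage GFP in blood.

Irradiation might also encourage myeloid cells to become adipocytes. That limits what you can say about untreated mice, but it doesn't alter these plots, because all four groups are irradiated and you've supposed that the contribution is real in these recipients.

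I'd therefore expect the myeloid group to show a large negative population plus a distinct GFP-bright one at a few percent, perhaps somewhat inflated by attached donor macrophages. The B, T and granulocyte groups should sit at or near the negative control, with at most a sprinkling of positive events, even where green lymphocytes persist in blood. Go ahead and book it, using wild-type floaters prepared the same way to set the threshold. Adding CD45 would sharpen the myeloid percentage, but the pattern across groups should be the same.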